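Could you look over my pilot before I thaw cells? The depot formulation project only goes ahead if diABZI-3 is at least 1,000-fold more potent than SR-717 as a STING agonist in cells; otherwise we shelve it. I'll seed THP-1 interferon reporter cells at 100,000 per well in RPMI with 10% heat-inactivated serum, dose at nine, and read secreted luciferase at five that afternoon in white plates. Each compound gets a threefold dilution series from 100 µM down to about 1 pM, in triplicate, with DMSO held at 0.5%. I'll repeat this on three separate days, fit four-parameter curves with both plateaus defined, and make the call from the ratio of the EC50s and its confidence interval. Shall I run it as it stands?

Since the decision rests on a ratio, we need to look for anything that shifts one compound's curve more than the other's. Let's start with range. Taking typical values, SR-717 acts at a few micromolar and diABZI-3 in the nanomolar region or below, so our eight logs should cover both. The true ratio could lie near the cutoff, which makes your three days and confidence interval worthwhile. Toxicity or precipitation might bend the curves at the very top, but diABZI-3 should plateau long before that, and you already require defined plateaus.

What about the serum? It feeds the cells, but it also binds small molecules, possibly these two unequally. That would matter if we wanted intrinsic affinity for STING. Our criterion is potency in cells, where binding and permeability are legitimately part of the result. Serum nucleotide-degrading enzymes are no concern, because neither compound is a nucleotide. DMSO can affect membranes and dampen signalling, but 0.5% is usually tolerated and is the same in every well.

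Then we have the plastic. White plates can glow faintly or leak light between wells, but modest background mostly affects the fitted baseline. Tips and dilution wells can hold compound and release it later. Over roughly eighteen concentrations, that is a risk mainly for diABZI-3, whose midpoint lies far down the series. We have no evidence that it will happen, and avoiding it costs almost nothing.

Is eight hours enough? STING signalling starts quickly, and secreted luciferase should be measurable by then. Still, we are looking for things that treat the two curves unequally, and time could be one. Our compounds work at very different concentrations, and a very dilute ligand may take longer to accumulate and occupy its target. Since secreted luciferase adds up past activity, a late start would cost proportionally more in a short assay than in a long one.

We can't calculate from this whether any lag matters. Only measurement, so far limited, suggests that diABZI-3 acts more slowly in these cells, and that its advantage can grow from around a hundredfold at eight hours to several thousandfold at 24. Dilution is just one possible explanation. Those values lie on opposite sides of our cutoff, so the afternoon reading alone could end the project for the wrong reason.

We should change the design before thawing. Let's run complete curves on parallel plates for 8 and 24 hours, keeping the triplicates and three days, and see how far each compound's EC50 shifts. We'll state each ratio with its time, and specify now that the 24 hour comparison decides, since a depot is meant for prolonged exposure. To limit carryover, we'll make the dilutions in DMSO with fresh tips at each step.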